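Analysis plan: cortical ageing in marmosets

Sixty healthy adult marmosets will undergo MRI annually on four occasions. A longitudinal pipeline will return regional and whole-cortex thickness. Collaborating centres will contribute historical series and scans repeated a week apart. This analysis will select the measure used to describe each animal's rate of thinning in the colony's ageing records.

Whole-cortex thickness will receive no automatic preference. In healthy humans it performs much like a typical region, because averaging suppresses true slope variance and error comparably. Whether marmosets follow suit is uncertain.

We will therefore score every measure as S/(S + E/5), where 5 sums our squared, mean-centred scan times. S will be the variance of yearly percentage slopes from series exceeding four years with at least four scans. E will be half the variance of week-apart percentage differences. Because rankings generalise poorly, any preferred measure must perform well across centres.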